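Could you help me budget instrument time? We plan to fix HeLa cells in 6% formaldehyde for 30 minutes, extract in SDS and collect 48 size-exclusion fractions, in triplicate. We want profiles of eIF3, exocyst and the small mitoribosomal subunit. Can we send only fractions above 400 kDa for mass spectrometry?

Your cutoff assumes that every assembly survives extraction. Treatments that free material from cells also loosen whatever is poorly secured, making it seem absent. EDTA, added to help a probe reach bacterial walls, can abolish labelling of some species, possibly by stripping their binding sites.

Here SDS releases any subunit lacking a covalent link, and you would discard the fractions containing it.

Although eIF3 and exocyst survive this fixation, expect the mitoribosomal proteins to run as monomers, probably through insufficient crosslinking. On limited evidence, other matrix complexes are also at risk. Before booking, titrate formaldehyde and blot a known complex from each compartment of interest. Budget for fractions down to monomer size, plus a native separation to supply the mitoribosome profile.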